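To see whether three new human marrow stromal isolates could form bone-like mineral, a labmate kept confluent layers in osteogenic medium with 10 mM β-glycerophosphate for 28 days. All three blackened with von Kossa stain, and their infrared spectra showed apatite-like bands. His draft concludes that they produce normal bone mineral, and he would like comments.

That 10 mM supplement can release enough phosphate to cause precipitation, which both his readouts can miss. Release also changes with donor, culture age and feeding, shifting osteoblast markers along with it. He should substitute 3 mM sodium phosphate at pH 7.4, rinse the finished layers in Tris-buffered saline, and dissolve the deposits in 1 M HCl. Colorimetric calcium and phosphate assays then give a molar ratio. Bone is about 1.63, and much lower values suggest precipitate. Reports elsewhere are mixed, so he should compare both media on his isolates.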